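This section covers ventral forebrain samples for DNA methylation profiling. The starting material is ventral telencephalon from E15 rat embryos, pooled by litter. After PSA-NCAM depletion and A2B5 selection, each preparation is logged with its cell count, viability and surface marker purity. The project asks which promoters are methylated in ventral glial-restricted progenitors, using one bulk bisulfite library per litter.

1. Stain a fresh aliquot for βIII-tubulin. Postmitotic neurons can share the selected phenotype, pass through repeated columns and contribute their DNA to the library. They dominate dorsal isolates, but the ventral proportion needs its own measurement. If none are present, extract directly.
2. Otherwise, seed onto fibronectin/laminin at 37°C in DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF. This supports progenitors while neurons die off. Omit serum, which drives astrocyte formation. Never replace bFGF with PDGF-AA, which preserves neurons and loses progenitors.
3. Split twice over roughly seven days, keeping only attached cells. Each replating leaves weakly adherent neurons behind.
4. Repeat the stain on a sister well, because this procedure has had little validation. No positives in 300 cells means under about 1% contamination at 95% confidence. Consider another passage if any remain.
5. Differentiate spare wells, because markers cannot exclude stem cells. Require astrocytes and oligodendrocytes without neurons.
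6. Harvest all litters at matching times and passages, and record them as culture-expanded, since methylation may shift in culture.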